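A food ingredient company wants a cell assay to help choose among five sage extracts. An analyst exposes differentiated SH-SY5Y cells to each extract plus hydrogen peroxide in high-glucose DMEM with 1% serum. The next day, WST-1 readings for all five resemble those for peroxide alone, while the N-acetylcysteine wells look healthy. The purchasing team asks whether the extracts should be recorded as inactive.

Protection measured in these cells can depend on the medium as well as the substance tested. Carnosic acid, for example, can look inactive in low-serum DMEM yet protect in Neurobasal-based medium without pretreatment.

**1. Do the healthy control wells justify calling the extracts inactive?**

No. N-acetylcysteine protects in either medium, so it succeeds even when other protection is hidden. Record only that none was detected in DMEM at this injury level.

**2. How should the analyst repeat the assay?**

Differentiate cells for six days with 10 µM retinoic acid. A day before exposure, transfer them to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27, antibiotics and no serum. Keep a parallel set in the original medium if resources allow.

Titrate peroxide separately in each, expecting greater damage in Neurobasal. Include doses that match injury, because heavier damage leaves more room for rescue. Check extract toxicity in every medium and differentiation state used.

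Apply extracts and peroxide together for 24 hours, using small concentration steps to catch narrow protective windows. Include 1 mM N-acetylcysteine and 5 µM carnosic acid. Measure WST-1 and LDH, with cell-free wells to detect interference from the extracts.

**3. How should the results be judged?**

Within each medium, calculate percent protection as 100 × (extract with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals. Test the extract-by-medium interaction, because significance in just one medium does not establish a difference. If carnosic acid fails in Neurobasal, check its stock and the injury level before accepting any negatives.

The medium effect has thin support and no known cause, so only the paired plates can show whether it applies to these extracts. Any conclusion covers these cells, that medium and peroxide, and does not establish a benefit in animals or people.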